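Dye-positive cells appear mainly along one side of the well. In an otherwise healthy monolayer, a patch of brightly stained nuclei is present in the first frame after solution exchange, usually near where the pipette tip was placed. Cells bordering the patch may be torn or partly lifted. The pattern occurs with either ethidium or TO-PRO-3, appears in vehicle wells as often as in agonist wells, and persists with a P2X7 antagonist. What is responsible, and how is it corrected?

The solution exchange is mechanically injuring the cells. The pipette jet, or contact with the tip, tears membranes and lets either dye in immediately, which explains why neither agonist nor antagonist makes a difference.

To correct it:

1. Dispense slowly against the wall over 5 to 10 seconds, keeping the tip clear of the monolayer. Use prewarmed solution and a wide-bore tip.
2. Aspirate by hand and leave enough liquid to cover the cells, since vacuum suction and brief drying also cause damage.
3. Avoid a full exchange during recording. Start with dye in the well, then gently add, for example, 50 µL of 5× agonist in dye solution to 200 µL.
4. Record a baseline and image away from the addition site. Exclude torn regions and cells that are bright at baseline or immediately after addition, using the same rule for every well.

Check the fix with a few vehicle wells, pipetting as before on the opposite side in some and using the gentle method in others. The patch should follow the tip in the first group and disappear in the second. Real P2X7 uptake should then build over minutes across the field and be blocked by antagonist.

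If cells still lift, coat with poly-D-lysine or collagen and shorten their time in low-divalent buffer, which weakens adhesion.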